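When can a number measured on one material be trusted for another? Membrane researchers can predict from pure lipid the pressure at which a tiny bilayer disc gels. Insert one protein and the disc stays fluid well past that pressure, probably because the protein keeps neighbouring lipids from packing.

Pollution chemists know that powdered copper, used to remove sulfur, degrades some pesticides. Properly prepared granules cause far smaller losses in solvent, probably because less metal is exposed. In each case, an expectation silently includes a property of the original material that the new one lacks.

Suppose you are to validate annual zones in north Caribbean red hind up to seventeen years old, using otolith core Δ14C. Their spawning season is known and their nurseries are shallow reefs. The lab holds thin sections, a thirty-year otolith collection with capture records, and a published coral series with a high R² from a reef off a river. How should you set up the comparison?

Adopting the ready-made series would mean letting one material speak for another, and expecting too much wherever the first has more. Like pure lipid or powder, the coral may be well characterised and still unrepresentative. If it holds more radiocarbon than fish of the same year, cores will match its declining line only when dated too late, and underestimated ages will pass.

Regional coral can run about 5‰ high, equivalent to two years, even near freshwater. The reason is unconfirmed, so measure the offset instead of predicting it from the site.

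1. Select 25 to 30 otoliths from several sites, spanning the collection.
2. Use age-0 otoliths whole. Mill adult edges about 0.2 mm deep along the ridges beside the sulcus.
3. Regress Δ14C on each sample's midpoint of formation, with 95% prediction intervals.
4. Compare slope and level with the coral over shared years.
5. Test cores against the otolith line, shifting all ages by up to three years each way. If adding years minimises the squared residuals, the counts are too low.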